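Knocking down one gene can lower a functional partner's mRNA and protein nearly as much as targeting that partner directly. In Drosophila larval motor neurons, Rbp RNAi roughly halves unc-13 mRNA and removes about two-thirds of Unc-13A from active zones. That is close to what unc-13 RNAi achieves. Rbp RNAi also lowers cac and Rim mRNA. If you measure only the target, you will miss these losses and credit one gene with the phenotype of a combined perturbation. Be alert whenever you use sustained knockdown to assign a function to one member of a complex whose partners could produce the same phenotype.

The effect depends on the pair and the direction. Rbp mRNA is unchanged under unc-13 RNAi, while cac and Rim fall. Under cac RNAi, Rbp falls with no detectable change in unc-13.

One possible explanation is that active-zone components are regulated and assembled together. Alternatively, the decreases could come from the RNAi lines themselves, through off-target silencing or genetic background. Either way, the cells are short of more than the target.

Measure the two or three closest partners alongside the target and an unrelated gene in knockdown and matched control cells, with enough biological replicates to detect a 30–50% drop. For Rbp, start with unc-13, then cac and Rim. Call a transcript preserved only if its confidence interval excludes a meaningful loss, and stain before saying the same of its protein.

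A workable approach is to sort the neurons and run efficiency-corrected qPCR against αTub84B and EF1α, then sum partner staining within each Brp-marked active zone in larval preparations. Match controls for driver, transgenes and insertion site, and include a direct knockdown of the main partner as a benchmark.

If a partner falls, a workable way to ask whether the phenotype can arise without that loss is to test another perturbation that spares it. Measure partners there too, since sparing one does not mean sparing all. To find the partner's share of the phenotype, the first thing to try is restoring it in the knockdown.

Partner loss is established for these three knockdowns in this neuron class. With other hairpins, mutants, complexes, cell types or species, run the check before assuming that partners either fall or hold steady.

If the partners hold steady, proceed with the target as your leading explanation. If one falls, report a combined perturbation, and do not assign the phenotype to the target alone until you have separated their contributions.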